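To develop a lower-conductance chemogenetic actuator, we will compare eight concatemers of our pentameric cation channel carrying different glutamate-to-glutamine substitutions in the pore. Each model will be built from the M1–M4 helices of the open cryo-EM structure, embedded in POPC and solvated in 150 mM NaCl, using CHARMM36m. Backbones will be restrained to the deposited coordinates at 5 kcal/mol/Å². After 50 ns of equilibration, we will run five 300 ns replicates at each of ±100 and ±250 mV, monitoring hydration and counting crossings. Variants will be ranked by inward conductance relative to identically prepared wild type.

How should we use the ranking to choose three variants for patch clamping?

The ranking will rest on rather few ions. A 50 pS pore passes about 47 in the pooled 1.5 microseconds at −100 mV and about 117 at −250 mV. At 10 pS, those counts fall to roughly 9 and 23. That should separate a large reduction from wild type, but the order among the weakest conductors could be mostly noise, and zero crossings would not establish that a channel is dead.

The models also contain only part of the ion's path. In the intact receptor, the extracellular vestibule and any intracellular portals add resistance and affect how quickly cations reach the pore. If the membrane segment contributes a fifth of the total resistance, halving its conductance lowers the current by only about 17%. I cannot tell that fraction for this channel, though narrow, positively charged portals would make it small. A shared extra resistance should largely preserve the order, so the main risk is choosing a moderate variant that proves indistinguishable from wild type.

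The backbone restraints are less troubling, because they keep the truncated pore open while allowing the substituted side chains to move. They do conceal effects on gating, but patch clamping will reveal those. Dewetting is already monitored, and distortion at high voltage can be judged against the −100 mV runs.

Run the simulations as planned and treat the ranking as coarse tiers, based on the −250 mV counts and their spread across replicates. Among variants that stay hydrated and behave consistently at −100 mV, take two from the lowest conducting tier, preferably with different substitution patterns, and one from the next tier in case the strongest changes impair function. Expect the measured single-channel reductions to be smaller than the simulated ones, possibly by a wide margin.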